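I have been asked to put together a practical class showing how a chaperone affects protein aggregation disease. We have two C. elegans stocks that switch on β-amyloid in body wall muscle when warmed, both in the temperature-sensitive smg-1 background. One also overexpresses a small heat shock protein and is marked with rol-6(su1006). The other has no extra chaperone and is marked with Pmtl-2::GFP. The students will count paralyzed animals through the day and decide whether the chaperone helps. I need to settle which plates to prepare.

These two stocks cannot answer the question. With the same Aβ construct, Rollers paralyze later than worms marked with intestinal GFP, despite their awkward movement. My students could see an apparent rescue even if the chaperone did nothing.

I need a rol-6 reference with the same Aβ transgene and smg-1 background but no extra chaperone. The class will warm both Roller stocks together, find when half of each is paralyzed, and subtract the reference time from the chaperone time. I will try that pair myself first to set the timetable.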